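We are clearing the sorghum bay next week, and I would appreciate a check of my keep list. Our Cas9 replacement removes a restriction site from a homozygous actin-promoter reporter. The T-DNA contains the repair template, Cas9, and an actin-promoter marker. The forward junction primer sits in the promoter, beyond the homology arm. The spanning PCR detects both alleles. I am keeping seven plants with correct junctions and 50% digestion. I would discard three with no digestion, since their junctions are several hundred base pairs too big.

The actin promoter appears in your marker as well as your target, so your forward primer may bind the T-DNA despite lying beyond the arm. Recombined donor inserted elsewhere could then give a perfect junction, and 50% digestion may reflect only indels or chimeric tissue.

Move the three discards to the top of your list. Having no cuttable allele probably indicates vigorous early Cas9 activity, which gives replacement its best chance of being inherited. Their oversized junctions are compatible with targeting completed by end joining on that side.

1. Map both primers against the whole T-DNA, and confirm that parental product digests fully.
2. Keep the three resistant plants, then fill the remaining space from your seven.
3. Self them and test about twelve seedlings each, or more for suspected chimeras.
4. Find seedlings with the junction but no original allele, and confirm a solely donor-derived spanning product.
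5. Check both ends by blotting and long-range PCR.

The ranking is only lightly supported, and indels alone can cause resistance, so claim nothing before the progeny results.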